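A crisp band just above a membrane protein's predicted mass looks like a sugar-modified form. After extraction in hot SDS detergent, however, it can be an aggregate made in the tube, with the real monomer lying faintly below.

Chemists meet something similar when heating certain two-sulfur biaryls with thiolate to remove methyl groups. One sulfur can leave too, possibly because an aromatic ring forms, yet the NMR pattern looks right. The mechanisms differ, but each procedure manufactures a convincing impostor.

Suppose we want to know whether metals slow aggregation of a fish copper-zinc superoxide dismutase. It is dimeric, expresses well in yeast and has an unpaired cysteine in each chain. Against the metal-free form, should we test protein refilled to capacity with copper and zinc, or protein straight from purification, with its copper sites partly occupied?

One route exposes the sample to an extra reagent, which may act beyond its assigned site. Copper takes the place of hot detergent or thiolate, and the unpaired cysteine is open to attack.

In the much-studied SOD1, refilling can permanently oxidize cysteine while restoring all the metal and activity. That protein can stay unaggregated where cell-loaded protein aggregates, probably owing to the oxidation. For our fish enzyme this is only a suspicion, but it would inflate the metals' apparent benefit.

Take the second route, and report the measured occupancy. If you also need full loading, compare thiols in all three preparations by maleimide-PEG gel shift, and remove the added metals again. Attribute the extra protection to binding only if labeling is preserved and aggregation comes back.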